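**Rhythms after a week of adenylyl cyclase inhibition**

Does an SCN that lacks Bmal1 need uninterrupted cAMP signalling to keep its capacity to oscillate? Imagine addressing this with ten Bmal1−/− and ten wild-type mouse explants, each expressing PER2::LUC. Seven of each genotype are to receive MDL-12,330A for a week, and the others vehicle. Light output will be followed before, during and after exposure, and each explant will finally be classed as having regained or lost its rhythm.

Give every mutant that remains arrhythmic a second washout, and continue recording, before you classify it. After chronic MDL-12,330A, wild-type explants recover immediately on the first washout, whereas Bmal1−/− explants usually restart only after the second. The evidence for this difference is descriptive and includes no measured recovery rates. Its practical consequence is that an experiment ended when the controls recover will count mutants capable of restarting as permanently silenced.

The full procedure is as follows.

1. Maintain the explants on membrane inserts at 36 °C in 1.2 ml of recording medium with 0.1 mM luciferin. Collect a baseline from all of them, including the vehicle controls.
2. Introduce 1 µM MDL-12,330A or vehicle at a medium change, and leave the dishes undisturbed for the week. Mutant rhythms stop at once, while wild-type rhythms damp as exposure continues.
3. Lift each membrane into a new dish of fresh, drug-free medium, and resume recording.
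4. Transfer the mutants that are still arrhythmic into fresh medium again. There is no established interval, but three to seven days after the first washout is a reasonable starting point, with another week of recording afterward.
5. Fit the baseline of each trace and identify repeated peaks one by one. Untreated mutants have peak intervals that average about 18 hours and vary widely, so a test demanding a steady 24-hour period would reject real recovery.

Why the mutants lag is unsettled, and they may only need longer. Washing again while continuing to record works whether the fresh medium or the elapsed time is responsible.

For this experiment, reserve two weeks of recording after treatment ends. Wash the silent mutants again on day five, and class as recovered every explant that shows repeated peaks by the end of the second week.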